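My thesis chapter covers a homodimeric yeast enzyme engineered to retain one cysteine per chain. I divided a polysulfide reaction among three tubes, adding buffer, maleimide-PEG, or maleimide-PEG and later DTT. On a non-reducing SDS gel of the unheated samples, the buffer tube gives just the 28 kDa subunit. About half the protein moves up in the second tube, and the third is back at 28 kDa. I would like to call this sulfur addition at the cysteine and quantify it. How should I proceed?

Go ahead with that interpretation. The case that causes trouble is a protein that polysulfide has covalently dimerized, because maleimide-PEG can convert such a dimer into tagged monomers that resemble labeled persulfide. Your buffer tube came from the same reaction and runs entirely at 28 kDa, so there was no such dimer to convert. The enzyme's native pairing is noncovalent and comes apart in SDS. Each chain also lacks a second cysteine with which to form an internal bridge.

Subtract the background from your scan, check that the bands are not saturated, and calculate shifted / (shifted + unshifted) for the second tube. Do the same for the third and subtract that value, since any PEG remaining after reduction is not evidence of added sulfur. From your description, the correction will be negligible.

Present the result as the approximate fraction carrying DTT-removable PEG, supporting a persulfide or longer chain at the retained cysteine. The gel cannot count sulfur atoms, so keep that wording, and show all three lanes in the figure.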